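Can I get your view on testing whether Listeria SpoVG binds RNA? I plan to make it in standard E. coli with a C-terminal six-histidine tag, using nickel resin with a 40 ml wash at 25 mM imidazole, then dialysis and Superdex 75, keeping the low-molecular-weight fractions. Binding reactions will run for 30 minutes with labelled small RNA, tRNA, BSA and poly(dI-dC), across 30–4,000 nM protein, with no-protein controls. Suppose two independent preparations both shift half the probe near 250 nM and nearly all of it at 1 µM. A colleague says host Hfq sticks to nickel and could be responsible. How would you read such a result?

Hfq is a reasonable suspect because it binds nickel through its own histidines and binds many small RNAs at nanomolar concentrations. Two preparations would not exclude it, since both could carry the same contaminant. The question is how much could survive this purification.

The 25 mM imidazole wash should remove some, but gel filtration is the stronger barrier. Hfq is a stable hexamer of about 67 kDa, larger still with bound RNA, and elutes early on Superdex 75. SpoVG, roughly 12 kDa per chain or 25 kDa as a dimer, elutes later, so keeping the low-molecular-weight fractions selects against Hfq.

At 250 nM, SpoVG is about 3 µg/ml. Supplying even 1–5 nM Hfq hexamer would require roughly 2–10% contamination by mass, and competing tRNA would tend to raise that requirement. Such carryover is unlikely after both steps, and would generally be visible on a well-loaded protein gel.

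The result is best read as SpoVG binding this RNA in vitro, with apparent half-saturation near 250 nM under these competitor conditions. Hfq is an unlikely explanation. A preparation from an hfq deletion strain would provide optional confirmation, while sequence specificity and binding inside Listeria remain separate questions.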